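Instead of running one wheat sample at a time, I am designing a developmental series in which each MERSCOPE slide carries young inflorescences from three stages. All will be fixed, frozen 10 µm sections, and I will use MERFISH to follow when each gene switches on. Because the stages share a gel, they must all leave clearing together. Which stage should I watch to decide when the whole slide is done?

Put the whole slide on one timer. Digest with proteinase K for a day at 47 °C, then leave it in clearing buffer lacking enzyme at 37 °C for anywhere from one to four days.

Watching for a stage to disappear would stall your series, because young wheat inflorescence sections are still visible days into clearing and deliver good MERFISH data nonetheless.

Include backup sections of every stage, as transcript yield varies from section to section. Once time is up, examine autofluorescence and DAPI staining, image everything, and keep the best sections from each stage.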